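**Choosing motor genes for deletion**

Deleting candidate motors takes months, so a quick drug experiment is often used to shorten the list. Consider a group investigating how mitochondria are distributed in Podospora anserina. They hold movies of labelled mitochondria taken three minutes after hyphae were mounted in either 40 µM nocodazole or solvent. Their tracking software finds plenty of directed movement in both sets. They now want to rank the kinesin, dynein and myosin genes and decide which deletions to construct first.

Podospora hyphae freshly mounted in nocodazole can retain microtubule bundles even at 175 µM, and immediate clearance takes about 350 µM. These movies therefore cannot justify putting myosins first, since kinesins and dynein may still have had tracks. Prepare a 33 mM stock in DMSO and titrate a fluorescent tubulin strain from 30 to 350 µM in roughly twofold steps, keeping the three-minute delay. Refilm at the lowest clearing dose, with matched solvent controls, before ranking any genes. Evidence for the high requirement is sparse and inconsistent between laboratories, so verify it through this series.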